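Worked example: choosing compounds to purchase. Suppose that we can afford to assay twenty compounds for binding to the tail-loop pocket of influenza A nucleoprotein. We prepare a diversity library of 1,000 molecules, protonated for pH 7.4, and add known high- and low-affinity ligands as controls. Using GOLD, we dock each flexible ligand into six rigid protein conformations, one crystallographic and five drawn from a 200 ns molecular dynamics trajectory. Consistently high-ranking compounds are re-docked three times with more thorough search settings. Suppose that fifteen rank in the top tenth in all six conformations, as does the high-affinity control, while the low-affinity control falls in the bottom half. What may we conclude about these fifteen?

Each docking run holds the protein rigid and lacks explicit bulk water, so some poses might not survive in solution. That would matter greatly if we were claiming a binding mode or an affinity, but we are only choosing what to assay. Ranking well in six conformations makes dependence on one accidental pocket shape less likely, and the controls fall in the expected order. Any remaining false positives, which may well be the majority, will be exposed by the binding assay itself. We may conclude that these fifteen are reasonable candidates for binding the tail-loop pocket. They fit within our budget of twenty, so we should buy and test them all.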